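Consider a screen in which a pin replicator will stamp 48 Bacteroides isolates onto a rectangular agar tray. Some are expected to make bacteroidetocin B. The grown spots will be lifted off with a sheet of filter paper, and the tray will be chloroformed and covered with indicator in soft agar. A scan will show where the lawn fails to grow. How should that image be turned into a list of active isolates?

The image records where the peptide ends up. Grid position identifies its maker only if activity stays put, yet blotted bacteroidetocin producers often give irregular, sometimes distant patches. A patch could therefore belong to another isolate, even when it covers a footprint.

Attribution thus requires one possible source per plate. Retest each candidate alone in duplicate. Since handling can also leave gaps, blot, chloroform, and overlay a producer-free plate identically.

If that control has gaps, fix the technique. Otherwise, leave patches unconfirmed when nothing clears, and list isolates giving compact zones or recurring streaks as active.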